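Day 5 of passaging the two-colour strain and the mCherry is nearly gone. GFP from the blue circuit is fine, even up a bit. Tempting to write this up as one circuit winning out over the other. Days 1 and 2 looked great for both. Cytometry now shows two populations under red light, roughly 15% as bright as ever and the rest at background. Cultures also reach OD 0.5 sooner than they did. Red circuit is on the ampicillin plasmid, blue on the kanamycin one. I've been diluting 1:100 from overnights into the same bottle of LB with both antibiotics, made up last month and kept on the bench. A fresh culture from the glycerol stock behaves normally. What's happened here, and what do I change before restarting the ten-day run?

Most likely your cells have lost the red plasmid because ampicillin selection failed. Ampicillin decays over a month on the bench, and beta-lactamase carried over at 1:100 destroys what remains, while kanamycin stays active. Plasmid-free cells grow faster and take over, and the lighter burden explains the extra GFP. I wouldn't write this up as competition between circuits.

To confirm, plate the day 5 culture on kanamycin alone, then patch about 50 colonies onto fresh ampicillin plus kanamycin. If only around 15% grow, it's plasmid loss. If nearly all grow, suspect a mutation that broke the red circuit, and sequence the plasmid from a few non-fluorescent colonies.

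Restart from the glycerol stock with three separate colonies. Use carbenicillin at 100 µg/mL and kanamycin at 50 µg/mL, added daily from frozen stocks. Beta-lactamase also destroys carbenicillin, though more slowly, so pellet and resuspend cells in fresh medium before each transfer, and dilute 1:1000 if your design allows. Keep cultures dark between measurements, since expression favours cells that drop the circuit.

Run cytometry and freeze a sample daily, and compare counts with and without carbenicillin every other day. If the dark population returns through plasmid loss, swap the marker for chloramphenicol or spectinomycin. If mutants are responsible, reduce the burden with a weaker ribosome binding site or lower copy number.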